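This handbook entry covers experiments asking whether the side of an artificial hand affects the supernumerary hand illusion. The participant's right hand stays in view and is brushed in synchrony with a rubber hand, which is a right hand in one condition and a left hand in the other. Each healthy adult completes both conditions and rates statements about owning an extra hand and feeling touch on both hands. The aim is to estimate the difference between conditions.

1. Score ownership and dual touch separately, and name ownership as the primary outcome. A wrong-sided hand lowers ownership while touch ratings stay high, so averaging them dilutes the effect and can hide it.

2. Include a side-neutral statement, such as "The rubber hand was part of me," so that the result does not rest on the phrase "two right hands." Statements that all measure ownership may be averaged.

3. Recruit about 25 participants, which gives 80% power at a rough planning value of dz = 0.6. Recruit more if another control is subtler.

4. Keep the left model beside the brushed hand. It can feel owned if moved to where the hidden left hand is felt to be.

5. Retain participants who report strong dual touch with the left model, because that response indicates neither ownership nor a failed control.

6. Compare ownership between conditions with a paired test. If it is reliably lower with the left model, conclude that side matters, however high the touch ratings remain.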